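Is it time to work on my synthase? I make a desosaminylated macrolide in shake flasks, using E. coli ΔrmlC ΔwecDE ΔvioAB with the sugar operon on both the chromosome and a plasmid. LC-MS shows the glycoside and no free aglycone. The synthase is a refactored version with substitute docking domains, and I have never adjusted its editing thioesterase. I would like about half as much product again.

Yes, go ahead. Complete conversion can hide a large loss when sugar genes depress total polyketide output in a host whose own pathways drain TDP-4-keto-6-deoxy-D-glucose. Your genotype shows that those drains are already gone, and you have extra sugar gene copies too, so the synthase is the sensible next target. Restore the native docking domains and tune thioesterase expression, expecting a modest gain from each. Compare each change with its parent in biological triplicate, and keep whichever gives the highest absolute glycoside titre.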